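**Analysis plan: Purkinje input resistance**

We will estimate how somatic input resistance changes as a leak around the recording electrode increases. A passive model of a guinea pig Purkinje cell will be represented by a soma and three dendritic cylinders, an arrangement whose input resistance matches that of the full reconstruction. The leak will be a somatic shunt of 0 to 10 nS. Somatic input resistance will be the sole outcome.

The standard reduction merges branches while conserving axial resistance, with the drawback that it shortens the tree. In an excitable Purkinje model, going down to three dendritic compartments removes tonic firing, which is recovered with a long, thin, active coupling compartment and refitted potassium accumulation. Our model is passive, however, and the reduction matches the only quantity we need. No firing mode can affect the answer.

We will retain the soma and form each cylinder from its branches' radii rᵢ and lengths lᵢ, with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ. Dendritic leak conductance density and capacitance will be multiplied by the ratio of original to reduced dendritic area, compensating for lost membrane. The electrode shunt belongs to the soma and will not be scaled.

At each shunt value, we will inject −10 pA at the soma, wait for a steady voltage, and divide the voltage change by the current. We will report input resistance against shunt conductance using the ordinary three-cylinder reduction.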